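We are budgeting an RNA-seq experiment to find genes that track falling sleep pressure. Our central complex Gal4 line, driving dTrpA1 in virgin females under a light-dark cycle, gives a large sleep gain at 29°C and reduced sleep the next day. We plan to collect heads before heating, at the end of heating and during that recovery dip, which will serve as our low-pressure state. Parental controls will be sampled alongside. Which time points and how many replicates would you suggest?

The usual approach is to sample around the dip and compare with parental controls, but that assumes the dip reflects discharged pressure. Many central brain drivers also label ventral nerve cord neurons, which could reduce later sleep even when brain neurons cause the initial gain. You could then label consequences of cord activation as sleep-pressure genes, and neither extra replicates nor sampling only heads would fix it. This split has been shown for just one driver, so test yours before sequencing.

First, provided your target cells do not express tsh, cross the driver to UAS-dTrpA1 and to UAS-dTrpA1 plus tsh-Gal80. Include driver-only and effector-only controls with and without Gal80.

Second, image GFP in brains and cords using the same settings throughout. Proceed only if Gal80 removes cord labelling and preserves the target.

Third, record all genotypes together at 22°C, for 24 hours at 29°C, and for at least one full day of recovery. Stay with virgin females and the same lighting.

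Fourth, calculate (experimental sleep − its baseline) − (control sleep − its baseline) once for heating and once for recovery. For each, test the interaction between experimental genotype and Gal80, rather than noting that a comparison stopped being significant.

Let that result set the sequencing plan. If a comparable gain survives without the dip, the dip requires tsh-expressing cells, probably in the cord, and cannot define low pressure. You could still study brain-induced sleep in the Gal80 flies. A much weaker gain leaves the answer unclear, since a real rebound might shrink with it. If both phases vanish, you cannot attribute either to the target alone.

If both survive, homeostasis is still a candidate, though unproven. Confirm sleep with video and arousal tests, sequence the Gal80 flies and their controls, and choose collection times from their recovery curve. Then set replicate numbers from pilot variability.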